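Users of kidney chips understandably assume that injured cells will release the marker KIM-1. Yet release takes both production and shedding, and some compounds kill cells without raising it, possibly by suppressing shedding. Their toxicity goes unrecorded.

Likewise, a weak enzyme may cut bacterial walls embedded in a gel without clearing a band, probably because the crosslinked mesh stays in place. Both signals depend on a step beyond the activity sought.

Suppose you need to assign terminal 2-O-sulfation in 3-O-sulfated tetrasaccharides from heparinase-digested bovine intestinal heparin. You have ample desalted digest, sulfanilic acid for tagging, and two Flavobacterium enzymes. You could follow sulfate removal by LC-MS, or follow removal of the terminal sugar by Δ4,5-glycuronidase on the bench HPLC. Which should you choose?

The second route is indirect, and loses any positive that fails its additional demands. Like injury without shedding, or cutting without clearing, a free 2-OH often goes without cleavage in these tetrasaccharides. Low neighbouring 6-O-sulfation is probably one reason. Reading resistance as 2-O-sulfation therefore overcalls it, so take the first route.

1. Set aside untagged digest.
2. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0.
3. Incubate with 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature.
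4. Compare with an untreated aliquot, requiring a 79.96 Da loss and altered retention.
5. Check untagged compounds against references for a maximum about 2 nm lower, near 232 nm. Mark disagreements tentative.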